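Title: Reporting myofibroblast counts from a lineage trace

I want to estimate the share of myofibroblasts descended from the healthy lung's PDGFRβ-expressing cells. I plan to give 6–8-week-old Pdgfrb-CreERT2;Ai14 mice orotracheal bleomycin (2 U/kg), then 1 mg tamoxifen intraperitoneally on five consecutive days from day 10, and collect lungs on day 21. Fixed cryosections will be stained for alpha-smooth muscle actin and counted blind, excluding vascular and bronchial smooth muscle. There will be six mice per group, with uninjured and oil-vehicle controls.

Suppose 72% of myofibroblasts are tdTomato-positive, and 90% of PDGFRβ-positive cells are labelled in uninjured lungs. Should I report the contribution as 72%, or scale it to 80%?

Scaling 72% by 90% efficiency gives 80%, which would be reasonable if the label marked only cells expressing PDGFRβ before injury. However, CreERT2 marks whichever cells express it while tamoxifen is present, here from day 10 after bleomycin. By then, activated fibroblasts and myofibroblasts commonly express PDGFRβ whatever their origin, so they can be labelled directly. Neither uninjured nor oil controls reveal how many were.

Neither figure measures descent from the healthy lung's population. You can report only that 72% of myofibroblasts derive from cells expressing Pdgfrb during fibrosis. To answer your question, give tamoxifen first, allow roughly three to four weeks of washout, and then give bleomycin.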